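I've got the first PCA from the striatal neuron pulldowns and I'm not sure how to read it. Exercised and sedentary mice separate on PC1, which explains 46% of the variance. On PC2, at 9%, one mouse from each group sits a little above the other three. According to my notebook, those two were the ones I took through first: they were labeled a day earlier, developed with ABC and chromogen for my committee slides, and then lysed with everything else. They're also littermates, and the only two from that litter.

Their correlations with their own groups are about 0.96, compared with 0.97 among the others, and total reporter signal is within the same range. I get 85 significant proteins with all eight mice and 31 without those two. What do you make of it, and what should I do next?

This looks like a good experiment, and I'd keep all eight mice. Exercise separates the groups on the dominant component, and correlations of 0.96 versus 0.97 with normal reporter signal give no reason to exclude anyone.

The small PC2 shift could reflect labeling day, litter or chromogen development. Those coincide completely, so you can't separate them, but with one mouse in each group the effect should largely cancel. Falling from 85 hits to 31 is also plausible from lost power alone when you go from four to three per group.

Next, fit all eight in limma with exercise group plus a batch term marking that pair. Then compare fold changes with and without them. If they lie near the diagonal, carry on with the biology and report the six-mouse version as a sensitivity check. For extra reassurance, drop each of the other 15 exercised and sedentary pairs in turn, which will probably cost a similar number of hits. Give lower priority to any protein whose effect depends on the two early mice.

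In future, you can keep including stained samples, balanced across groups as here. Sections developed with ABC and Deep Space Black behave much like unstained ones after hot SDS lysis, probably because it denatures avidin and frees the biotin. Other chromogens are less certain, so keep making the checks you made here.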